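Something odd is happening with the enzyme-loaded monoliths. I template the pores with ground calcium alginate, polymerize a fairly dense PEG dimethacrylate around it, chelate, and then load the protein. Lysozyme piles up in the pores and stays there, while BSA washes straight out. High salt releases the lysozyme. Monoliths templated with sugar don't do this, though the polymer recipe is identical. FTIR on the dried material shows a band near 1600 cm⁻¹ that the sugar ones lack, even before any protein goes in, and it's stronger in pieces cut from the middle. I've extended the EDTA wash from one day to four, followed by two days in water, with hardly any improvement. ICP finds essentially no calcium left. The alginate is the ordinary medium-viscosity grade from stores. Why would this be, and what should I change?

Almost certainly the alginate is still there. EDTA removes calcium, but the long chains struggle to escape through dense PEG, particularly from the middle. Their carboxylates give the 1600 cm⁻¹ band and act as a cation exchanger, holding positively charged lysozyme until salt screens it, while negatively charged BSA passes through.

To confirm, stain cut faces with toluidine blue alongside an EDTA-washed sugar control. Strong purple staining in only the alginate-templated pieces would support this. More washing won't achieve much, so I'd change the following.

1. For existing monoliths, rinse out the EDTA and try alginate lyase at about 1 to 10 U/mL, near neutral pH and 37 °C, for one to two days. Use thin pieces, since the enzyme also has to get in, and finish with 1 M NaCl and then buffer.
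2. If the core stays positive, try 10 to 20 mM sodium periodate overnight in the dark, followed by washes at pH 8 to fragment the chains. Quench with glycerol and wash thoroughly before adding enzyme. Avoid strong base, which hydrolyzes the PEG esters.
3. For new batches, shorten the chains first, since even low-viscosity grades can stay trapped. Stir 20 mg/mL alginate, covered, at 80 °C for three days, dialyze against water (3.5 kDa cutoff) and freeze-dry. Very low viscosity or partially oxidized alginate is an alternative if its chains are only a few tens of kDa or less. Pack the particles tightly so the pores connect, cure promptly to limit monomer entering them, and chelate for at least 48 hours.

Clearance varies between systems, and thick, dense PEG may retain even short chains, so check success by FTIR on a center piece. If you don't specifically need alginate, returning to sugar is simplest.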